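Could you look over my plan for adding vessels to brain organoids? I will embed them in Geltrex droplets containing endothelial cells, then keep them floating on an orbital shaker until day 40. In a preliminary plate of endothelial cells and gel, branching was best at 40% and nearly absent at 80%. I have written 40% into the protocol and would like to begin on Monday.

Change that to 80%, using 20 µL of Geltrex and 5 µL of suspension containing 50,000 cells per organoid. The droplet is a temporary carrier. As it breaks down, it releases endothelial cells onto the growing organoid, where they form networks that your plate could not predict. It must also withstand weeks of shaking, and droplets already break easily at 60%. The evidence for these thresholds is narrow, so check droplet survival and CD31 networks on shaken organoids with your own lot before considering any further dilution.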